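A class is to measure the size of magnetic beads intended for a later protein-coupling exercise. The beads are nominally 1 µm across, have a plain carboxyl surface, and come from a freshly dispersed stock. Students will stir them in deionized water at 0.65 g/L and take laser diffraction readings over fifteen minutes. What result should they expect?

Reading particle diameter as bead diameter assumes that the beads travel alone. Whenever small bodies join, a sizing instrument reports the whole assembly and overstates the size of its members. RNA-loaded oligo(dT) beads show this in stirred water, growing to about 3–6 µm although they remain single in high-salt buffer with SDS.

Such growth needs an attraction that holds colliding beads together, probably supplied in that case by RNA. The class's beads carry no nucleic acid. Their charged surfaces repel one another, and plain carboxyl beads are known to stay single in water. They are also being measured for their own sake, so nothing is being inferred about loaded beads. The students should proceed in water and expect a steady median close to 1 µm.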